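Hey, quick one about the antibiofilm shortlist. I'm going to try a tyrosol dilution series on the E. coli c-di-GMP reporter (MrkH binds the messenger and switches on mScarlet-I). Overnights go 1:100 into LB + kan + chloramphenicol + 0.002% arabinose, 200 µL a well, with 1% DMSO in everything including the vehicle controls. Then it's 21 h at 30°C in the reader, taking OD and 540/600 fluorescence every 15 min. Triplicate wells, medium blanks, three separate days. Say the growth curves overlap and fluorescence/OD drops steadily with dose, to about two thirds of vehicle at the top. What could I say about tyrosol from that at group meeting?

The readout is a few steps removed from c-di-GMP, so I'd first ask what else could take a third off it. Optical interference is unlikely. Tyrosol absorbs in the UV, around 275 nm, far from your 540/600 settings. Overlapping growth curves also leave little room for an OD artefact, and the DMSO is matched.

The more reasonable worry is that tyrosol lowers production of the reporter's components, for instance by weakening arabinose induction or general protein synthesis. A general hit large enough to remove a third of the signal would probably show in growth. A selective effect on induction could go unnoticed, but there's no particular reason to expect one from tyrosol. An arabinose-driven mScarlet-I control would check that if you take the compound further.

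At group meeting, you could say that tyrosol reduces c-di-GMP reporter output dose-dependently, by about a third at the top dose, without affecting growth, and that the likeliest reading is lower intracellular c-di-GMP. That earns it a place on the shortlist. Quote the third as a change in signal, since the sensor needn't be linear and stable mScarlet-I accumulates over hours. Whether tyrosol acts on synthesis or breakdown of the messenger, and whether it reduces biofilm, are the next questions, and I'd start with a biofilm assay at the same doses.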